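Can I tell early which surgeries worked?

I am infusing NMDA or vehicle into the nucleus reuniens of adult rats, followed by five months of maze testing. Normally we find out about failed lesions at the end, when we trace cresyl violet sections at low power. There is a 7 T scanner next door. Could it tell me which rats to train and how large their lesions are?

Best answer: Take T2-weighted images one hour after infusion, when the bright oedema is largest. Vehicle leaves almost none, and a small or missing patch suggests failure. Multiply summed bright areas by slice spacing, but use this only for screening, since it averages roughly five times the eventual lesion.

For final size, trace the neuron-free zone on NeuN sections. Cresyl violet also stains glia, so low-power outlines capture about half, and less by five months.

Results vary between labs, so check your cutoff against histology, including vehicle rats, before excluding animals.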